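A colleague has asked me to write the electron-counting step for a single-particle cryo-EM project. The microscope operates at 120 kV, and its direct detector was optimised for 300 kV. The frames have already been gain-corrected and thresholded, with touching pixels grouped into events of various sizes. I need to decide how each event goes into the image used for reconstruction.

My instinct is to take centroids throughout, but that misplaces big events here. Their dim fringes, probably caused by backscatter, shift the average, while the peak stays near where the electron arrived. Even picking the brightest pixel would do better.

The best choice is to share the count evenly, which damps the fine-scale noise from uncertain positions. I'll assign 1/N per pixel to events with N ≥ 5 pixels and keep sub-pixel centroids for the rest. As this may vary between detectors, I'll verify the cutoff and ranking with equal-count reconstructions split by size.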